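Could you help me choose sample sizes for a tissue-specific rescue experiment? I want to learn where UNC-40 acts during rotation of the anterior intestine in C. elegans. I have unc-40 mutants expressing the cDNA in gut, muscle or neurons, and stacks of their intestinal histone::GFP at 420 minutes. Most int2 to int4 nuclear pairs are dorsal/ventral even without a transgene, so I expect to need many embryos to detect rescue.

Change the readout before calculating sample sizes. Your mutant baseline should be almost complete failure of int3 and int4. It looks mild because nuclei can lie dorsal and ventral inside cells that remain left and right. More embryos will not remove that bias.

Cross intestinal and general membrane reporters, in different colours, into every line. Image about every eight minutes from before 340 minutes into the 395–440 minute window. In transverse slices, mark the midlines at the ventral neurons and the hypodermis between the dorsal muscle quadrants. A ring has rotated when both cell boundaries have travelled the same way, centring one cell dorsally and the other ventrally.

Count rescue only when the original right cell goes dorsal. Mutant int2 still turns in about a third of embryos, mostly backwards, and could pass as rescued.

First confirm that siblings lacking the rescue transgene nearly always fail at int3 and int4. Then estimate rotation frequencies in wild type and each line, and use those proportions for your power calculation, treating the embryo as the unit.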